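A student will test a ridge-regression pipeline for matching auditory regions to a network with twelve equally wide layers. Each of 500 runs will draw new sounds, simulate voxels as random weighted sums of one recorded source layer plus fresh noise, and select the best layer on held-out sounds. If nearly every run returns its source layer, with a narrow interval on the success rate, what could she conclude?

Model answer. Larger layers might be suspected of winning through extra predictors, but these layers are equally wide.

Her confidence does come from repeats of one procedure, which can hide variation in anything they share. Retesting stored rabbit sera, for instance, cannot reveal how antibody potency would differ in another cohort. With real cortex, the hidden variable is the metric: nobody knows the true layer, and regression and representational similarity analysis can each reliably nominate a different one.

That problem requires an answer that rests on a disputable choice of metric. Here the correct layer is fixed by construction, and every selection is marked against it. The sounds, weights and noise all vary between runs.

She can conclude that the pipeline reliably recovers source layers under these simulated conditions, and report the success rate with its ordinary binomial interval.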